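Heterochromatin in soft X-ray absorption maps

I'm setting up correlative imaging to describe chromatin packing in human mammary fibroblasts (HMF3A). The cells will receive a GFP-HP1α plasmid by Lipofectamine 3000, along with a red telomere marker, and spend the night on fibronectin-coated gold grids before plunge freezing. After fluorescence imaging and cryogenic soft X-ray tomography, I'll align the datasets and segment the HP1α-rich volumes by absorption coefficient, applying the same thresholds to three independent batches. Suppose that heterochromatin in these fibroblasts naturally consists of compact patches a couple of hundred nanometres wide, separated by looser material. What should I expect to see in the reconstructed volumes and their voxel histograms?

Soft X-ray tomography works in the water window, where carbon and nitrogen absorb much more strongly than water. Each voxel's linear absorption coefficient therefore tracks the local concentration of organic material, and compact chromatin absorbs more than loose chromatin. Resolution is typically several tens of nanometres, enough to resolve 200 nm patches. The fluorescence image is much coarser, so it identifies the HP1α-rich regions while the X-rays reveal their interiors.

HP1α can itself compact chromatin, which raises the question of whether the marker would reshape the pattern. It would have to accumulate enough to merge the existing patches or create new ones. GFP-HP1α mostly exchanges with the endogenous protein at sites already marked by H3K9 methylation, and you are expressing it for only one night. Unusually bright cells may show extra compaction, but in the moderately expressing cells normally chosen for imaging, I would expect any shift in density to leave the native pattern intact.

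In the reconstructions, each fairly smooth fluorescent focus should correspond to a **mottled region of strongly absorbing patches about 200 nm across, separated by more weakly absorbing channels**. The patches will have soft edges and, with a limited tilt range, look somewhat stretched along the beam axis. An upper threshold should pick out discrete or touching islands, while a lower one should join them into a larger body. The telomere signals serve as positional landmarks.

The histogram of the HP1α-rich volumes should be **broad and shifted towards higher absorption** than that of the surrounding nucleoplasm. It will contain a high component from the patch cores and a lower one from the material between them. Because noise and boundary voxels fill in the middle, a shoulder or skewed peak is more likely than two cleanly separated peaks. Patch size and histogram shape should be similar across all three batches.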